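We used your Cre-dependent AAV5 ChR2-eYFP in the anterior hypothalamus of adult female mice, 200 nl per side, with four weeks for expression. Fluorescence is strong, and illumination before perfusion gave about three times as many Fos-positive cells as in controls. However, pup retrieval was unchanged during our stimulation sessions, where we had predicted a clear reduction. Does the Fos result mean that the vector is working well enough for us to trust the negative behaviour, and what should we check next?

The Fos result is good evidence that the vector is working, provided your controls received the same light, but it is not enough to trust the negative behaviour. It shows that some cells were activated, without showing that enough of the right ones kept firing during retrieval. I would look at the animals' experience and the targeting before replacing the virus.

These are the checks I would make, in order:

1. Review pup experience. Mothers and repeatedly tested virgins retrieve so reliably that suppression can be hard to detect. In virgins, even one unstimulated baseline or screening test may establish retrieval that stimulation cannot override. If yours had one, or controls collect every pup within a minute or so, try pup-naive females with the laser on, off, then on across three sessions, treating controls identically. Order may not matter for your cells, so pilot a laser-off start too if numbers allow. Also rescore your videos for latency, grooming and time in the nest.

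2. Map expression and fibre tips in your existing sections. A 200 nl injection can reach Cre-positive cells in neighbouring nuclei with different functions. Tips should sit about 0.2 to 0.5 mm above the target. If spread is wide, reduce to 50 to 100 nl.

3. Count the fraction of eYFP-positive cells with Fos beneath each tip. This is the quickest way to separate poor recruitment from a behavioural explanation, since total Fos includes indirectly activated cells. Low overlap points to light delivery or stimulation settings.

4. Confirm that the behavioural sessions used the same stimulation as the Fos session. A usual starting point is 473 nm, 5 to 10 mW at the tip and 5 to 10 ms pulses at 10 to 20 Hz, beginning just before the pups go in. Avoid continuous light, which can cause depolarisation block.

If these checks pass, confirm sustained firing in slices, or try hM3Dq for longer, broader activation. With verified recruitment and around ten to twelve females each in ChR2 and illuminated eYFP groups, unchanged retrieval would be reasonable evidence against a large effect under your conditions. Report the confidence interval so readers can see what size of effect remains possible.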